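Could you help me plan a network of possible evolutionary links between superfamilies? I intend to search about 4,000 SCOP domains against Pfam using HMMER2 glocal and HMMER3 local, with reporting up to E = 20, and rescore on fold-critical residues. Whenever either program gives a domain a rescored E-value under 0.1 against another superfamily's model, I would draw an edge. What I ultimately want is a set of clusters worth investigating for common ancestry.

In data like yours, wrong-superfamily hits look more significant from HMMER3 than from HMMER2. Expect roughly four-fifths of HMMER3's and half of HMMER2's to clear 0.1. Each would become an edge, so your clusters could be held together by errors. Settle the edge rule first.

1. Choose a budget of false hits per query. A count suits a network, and matching fractions would leave HMMER2 contributing about three times as many, because it reports more.
2. Search and rescore a few hundred of your domains with both programs. Assign each superfamily all of its Pfam models, and provisionally call other hits wrong.
3. Examine the strongest of those for real kinship, and remove true relatives from the error tally. They are the very links you want to preserve.
4. Scan cutoffs, perhaps beginning near 3.5e-4 for HMMER2 and 1e-6 for HMMER3. Note the fraction of wrong hits admitted, their number per query and the right hits sacrificed.
5. Filter each program at the loosest cutoff within your budget, draw edges from the survivors, and cluster that network.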